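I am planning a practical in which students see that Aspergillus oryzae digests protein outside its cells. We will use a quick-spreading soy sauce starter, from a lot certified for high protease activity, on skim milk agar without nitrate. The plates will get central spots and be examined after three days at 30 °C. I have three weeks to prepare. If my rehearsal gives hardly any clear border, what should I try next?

Most people would blame a feeble starter, but the certified activity makes that unlikely.

Consider instead that the evidence appears on the very ground into which the organism is advancing. Where the maker of a trace follows closely behind it, the trace is covered continuously, and an observer sees little however much is made.

Your mould can be digesting milk perfectly well and laying mycelium over each newly cleared strip. Students would conclude that digestion doesn't reach beyond the cells, the opposite of what you want to teach. It is tempting to try day 1 or 2, but there may then be too little protease for a convincing border.

Try the refrigerator next. At 4 °C, A. oryzae comes almost to a standstill, yet the enzyme already in the agar continues to travel outward and digest. Take the rehearsal plates after their three days at 30 °C, draw around each colony, seal them in a bag, and chill them for seven days beside an uninoculated plate. Look for clearing outside the pen line while the blank remains milky. For the class itself, spot about 1,000 conidia per plate ten days ahead and repeat those two stages.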